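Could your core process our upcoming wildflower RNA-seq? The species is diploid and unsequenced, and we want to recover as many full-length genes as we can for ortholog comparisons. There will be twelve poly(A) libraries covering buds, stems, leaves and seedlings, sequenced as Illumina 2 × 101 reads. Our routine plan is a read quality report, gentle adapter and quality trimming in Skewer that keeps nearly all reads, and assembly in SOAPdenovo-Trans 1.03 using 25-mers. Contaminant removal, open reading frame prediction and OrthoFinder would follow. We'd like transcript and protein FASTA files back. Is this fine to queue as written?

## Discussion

Your sampling looks suitable, since four tissue types should capture a broad set of expressed genes, and paired 101-base reads are adequate for assembly. Gentle trimming leaves some errors, but it preserves coverage of rare transcripts, so I would keep it. Diploidy spares us homeologs, and contaminant removal is already included.

The harder requirement is recovering as many full-length genes as possible. A wildflower may be quite heterozygous, and plants carry many similar paralogs. With a single k-mer size of 25, alleles, shared domains and splice variants all create branches in the graph. SOAPdenovo-Trans is fast, but it tends to leave shorter contigs and join them using read pairs, sometimes across gaps filled with Ns. Scaffold lengths can then look respectable while the coding sequences remain interrupted or partial.

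Would the later steps repair that? Open reading frame prediction cannot restore missing sequence, and OrthoFinder will accept the fragments. One gene could consequently appear as two paralogs or fail to join its orthogroup. With no reference genome, those artifacts would be hard to distinguish from biology. Gap closing could rescue some scaffolds, but would leave unjoined pieces apart.

I think the routine plan would produce usable files but probably fewer complete proteins than your reads can support, though I cannot predict the size of the shortfall. I would queue it with Trinity replacing SOAPdenovo-Trans, pooling the libraries and passing one representative protein per gene to OrthoFinder so that extra isoforms do not inflate the families. You would still receive both FASTA files.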